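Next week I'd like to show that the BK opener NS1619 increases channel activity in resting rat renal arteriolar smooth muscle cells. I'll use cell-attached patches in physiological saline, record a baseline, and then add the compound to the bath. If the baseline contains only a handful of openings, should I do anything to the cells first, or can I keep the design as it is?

Keep your design. These cells need different handling when you are looking for inhibition by angiotensin II, a calcium-raising agonist that leaves resting BK activity flat but strongly reduces it once ionomycin holds calcium high. You are looking for an increase, which can be seen perfectly well from a low baseline. The resting cell is also the condition you care about, and raising its calcium would change the question.

Record long enough at baseline to get a fair estimate of the rare openings, and express activity as NPo, the number of channels multiplied by their open probability. Add NS1619 at your planned concentration, keeping the pipette potential and the saline the same, and measure NPo again. In separate cells, add the same amount of solvent at the same time.

Show the paired values for every patch. Use the difference in NPo as your main measure, since a ratio is unstable when its denominator is near zero. Apply the opener alone, and compare that difference with the one in your solvent controls.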